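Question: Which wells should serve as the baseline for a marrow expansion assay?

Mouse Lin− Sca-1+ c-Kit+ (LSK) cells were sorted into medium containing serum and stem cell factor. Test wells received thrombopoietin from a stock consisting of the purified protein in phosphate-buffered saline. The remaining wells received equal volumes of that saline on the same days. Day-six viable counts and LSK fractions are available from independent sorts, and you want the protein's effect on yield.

The protein was supplied in saline alone, so the saline wells are the right baseline. An extra control is needed when a factor arrives on phospholipid/apoA-I nanodisks, which can themselves raise total and LSK counts without detectable β-catenin stabilization, despite HDL's suppression of progenitors in fat-fed mice. No such particles were added here.

Proceed as usual. Multiply each viable count by the LSK fraction of viable cells, calculate treated/saline for total and LSK numbers within each sort, and use paired comparisons across sorts. Attribute the difference to thrombopoietin.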